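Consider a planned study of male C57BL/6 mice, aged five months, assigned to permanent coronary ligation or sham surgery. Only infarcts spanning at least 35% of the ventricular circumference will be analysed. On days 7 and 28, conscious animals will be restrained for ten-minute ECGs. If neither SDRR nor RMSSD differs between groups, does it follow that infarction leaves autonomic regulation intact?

Trivial injury would be the usual objection, but the size criterion disposes of it. What the design lacks is evidence that its control values leave scope for a decrease. An index that has bottomed out in health will look much the same in disease.

The shams may be in exactly that position. Restrained C57BL/6 mice have high heart rates and little variability, probably reflecting sympathetic predominance, and even infarcts this large can leave both indices unaltered. Inferring intact regulation would risk a false negative.

To make the result informative, choose the strain by its variability under the actual recording conditions. C57BL/6 × 129 F1 hybrids can offer three to four times the baseline, of which infarction removes roughly 60–80%. Because agreement between laboratories is incomplete, first take ten-minute recordings from unoperated mice of both backgrounds, acclimatised alike, and confirm that hybrids are severalfold higher. If so, compare infarcted and sham hybrids on days 3, 7, 14 and 28, powering for a smaller decline than that. Half or more of the infarcted males may die, so order about 2.5 for each survivor required.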